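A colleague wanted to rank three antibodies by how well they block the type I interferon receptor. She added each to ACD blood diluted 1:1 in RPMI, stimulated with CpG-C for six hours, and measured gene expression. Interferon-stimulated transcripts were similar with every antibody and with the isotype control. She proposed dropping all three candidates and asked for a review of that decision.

First check whether CpG-C raised IFIT1, ISG15, MX1, and RSAD2 at least twofold over each donor's unstimulated blood. There may have been nothing to block. Under these conditions, the oligonucleotides CpG-C and ORN-8L tend to drive IL-1/NF-κB genes, without the interferon expected from isolated mononuclear cells. Ligand chemistry and matrix matter alongside the receptor. Repeat the ranking with the small molecule R837 or R848, which induces interferon here, and include an IFN-α control. Findings are mixed across laboratories, so confirm induction in your own blood samples before rejecting any antibody.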